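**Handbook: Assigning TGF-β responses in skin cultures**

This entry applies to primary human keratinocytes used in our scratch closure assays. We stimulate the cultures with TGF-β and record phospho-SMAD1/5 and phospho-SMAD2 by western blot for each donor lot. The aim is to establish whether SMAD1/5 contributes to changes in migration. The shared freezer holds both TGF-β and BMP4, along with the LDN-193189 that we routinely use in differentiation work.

The stimulus here is TGF-β, which brings TGFBR1 into play beside ACVR1. LDN-193189 at a dose sufficient for BMP4 gives only a partial block, conceivably because drug-bound ACVR1 still positions SMAD1/5 for TGFBR1.

1. Locate the phosphorylation peak, typically near 60 minutes, because a fading signal resembles inhibition.
2. Pair 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. The leftover SMAD1/5 signal yields to doses that mostly spare SMAD2.
3. Run unstimulated cells and TGF-β with vehicle, each compound, the pair, and 10 µM SB-431542, to distinguish selective from total blockade. Verify LDN-193189 separately against BMP4.
4. Compute (inhibited − unstimulated) / (TGF-β alone − unstimulated) from normalized intensities, since faint bands are easily dismissed by eye.
5. Adopt the lowest SB-431542 dose at which the pair gives about zero for SMAD1/5 and nearly one for SMAD2. The range comes from mammary lines and may differ in skin.
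6. Confirm that ID1 and ID3 induction collapses while JUNB induction survives. Losing JUNB means that you need less SB-431542.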